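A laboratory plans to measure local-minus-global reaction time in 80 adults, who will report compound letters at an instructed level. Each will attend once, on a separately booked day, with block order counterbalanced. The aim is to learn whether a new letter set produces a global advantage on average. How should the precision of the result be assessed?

Practice might seem likely to favour the level tested second, but counterbalancing spreads that benefit over both.

A subtler issue is that everyone is observed only once. Precision is overstated when its calculation holds fixed something that would vary on repetition. The neural network layer that best matches a brain region, for example, can replicate across listeners yet change with the comparison metric. Likewise, directed letter bias can beat undirected matching on split-half reliability yet retest at only 0.3–0.4, against a tentative 0.7, probably because passing states affect both halves.

Such states may well reshuffle these participants too. However, the question concerns their mean. Each person brings a different day's fluctuation, so that variation is already included in the spread of scores, and nobody's rank needs to persist.

Use the ordinary analysis. Calculate each person's difference between median correct reaction times, average the 80 differences, and report a 95% t interval, taking SD/√80 as the standard error.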